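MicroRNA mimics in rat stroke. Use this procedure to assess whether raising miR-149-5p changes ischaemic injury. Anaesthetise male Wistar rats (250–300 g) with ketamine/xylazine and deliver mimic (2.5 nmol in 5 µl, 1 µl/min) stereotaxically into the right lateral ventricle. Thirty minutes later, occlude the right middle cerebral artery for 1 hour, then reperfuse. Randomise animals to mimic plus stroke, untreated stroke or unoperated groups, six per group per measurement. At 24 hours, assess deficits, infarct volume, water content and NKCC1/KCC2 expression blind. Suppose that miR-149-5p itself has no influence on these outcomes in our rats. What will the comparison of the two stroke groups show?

Only the mimic group receives a needle track, fluid and RNA, so any effects of delivery remain in the comparison. The needle injures a narrow column of tissue, tiny beside a middle cerebral artery infarct. Thirty minutes is too short for classical delayed preconditioning, and any rapid protection is likely to be small at 24 hours. The 5 µl enters a few hundred microlitres of cerebrospinal fluid at a rate comparable to its production, making sustained pressure or added oedema unlikely.

The RNA, roughly 35 µg, is then diluted, drained and degraded. With no carrier specified, uptake should be limited and concentrated near the ventricle. Some could stimulate innate immune receptors or silence unintended transcripts, but altering the main outcomes would require this across much of the threatened territory, against the far stronger inflammation of the stroke itself. Local expression changes are more plausible, particularly in tissue containing the track.

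The two stroke groups will most likely show similar deficits, infarct volumes, water content and NKCC1/KCC2 expression, within ordinary animal variation, while both differ from unoperated rats. An injected scrambled mimic would still be needed to attribute any observed difference to the sequence, but its absence is unlikely to create substantial protection.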